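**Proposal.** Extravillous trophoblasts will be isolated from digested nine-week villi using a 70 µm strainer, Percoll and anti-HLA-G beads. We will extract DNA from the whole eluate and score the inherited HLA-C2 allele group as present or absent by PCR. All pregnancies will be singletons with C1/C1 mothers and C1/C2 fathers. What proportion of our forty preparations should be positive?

**Review.** A fraction chosen with one antibody is being treated as one cell type. That can mislead when the antibody also retrieves a second population, and here there will probably be one. Weakly HLA-G-positive syncytiotrophoblast fragments accompany extravillous cells through this procedure. In expression studies they inflate hormone transcripts and must be picked out by size before lysis.

To change an answer, though, a contaminant must differ in the property measured. Both populations descend from the same zygote and inherited the same paternal allele, so syncytial nuclei merely add equivalent template. Any maternal cells have no C2 to contribute.

Extract the whole eluate as proposed, with the usual PCR controls. Each father has an even chance of transmitting C2, so expect about half of the preparations to be positive, allowing for ordinary sampling variation.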